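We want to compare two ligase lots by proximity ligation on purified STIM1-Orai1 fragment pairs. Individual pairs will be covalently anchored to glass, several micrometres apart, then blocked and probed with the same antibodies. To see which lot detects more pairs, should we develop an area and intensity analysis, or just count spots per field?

Equating one spot with one unit is risky whenever units can congregate, since a huddle reads as a single object. RNA-coated magnetic beads, for instance, can clump in water and behave as fewer, larger particles. Something comparable might explain why STIM1-Orai1 spots in stimulated cells can expand without multiplying. Reports conflict, so cell work calls for checking count, area and intensity in one's own controls.

That explanation requires pairs that can end up side by side. Yours are fastened down, farther apart than a spot is wide, and cannot be recruited anywhere. Each additional pair detected will give a separate spot, so compare the lots by counting.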